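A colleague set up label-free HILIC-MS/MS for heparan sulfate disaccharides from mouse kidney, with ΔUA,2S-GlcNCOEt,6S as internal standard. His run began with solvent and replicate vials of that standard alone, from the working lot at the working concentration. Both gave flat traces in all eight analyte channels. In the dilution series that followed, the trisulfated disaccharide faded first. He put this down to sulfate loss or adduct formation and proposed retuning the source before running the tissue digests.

His proposal is sound. An analogue internal standard limits detection when it contributes signal to an analyte's transitions, because that contribution stays constant as the analyte is diluted. With this standard, the likeliest sign would be a ΔUA,2S-GlcNAc,6S peak in vials containing only the spike. He ran those vials with the relevant lot and concentration, and they were clean. There is no reason to alter the spike or replace the standard.

He should go ahead with the trisulfated species. Comparing its intact precursor with its sulfate-loss and adduct ions will show where the signal is going. Gentler source settings address fragmentation, while cleaner solvents and less sodium exposure address adducts. If neither helps, he should compare vial materials for adsorption. Before moving to kidney samples, he should also compare the response to added authentic disaccharide in digest and in solvent to assess suppression.

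Once the settings are fixed, he can recalibrate with his usual blanks and confirm the lowest usable amount with replicate low standards.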